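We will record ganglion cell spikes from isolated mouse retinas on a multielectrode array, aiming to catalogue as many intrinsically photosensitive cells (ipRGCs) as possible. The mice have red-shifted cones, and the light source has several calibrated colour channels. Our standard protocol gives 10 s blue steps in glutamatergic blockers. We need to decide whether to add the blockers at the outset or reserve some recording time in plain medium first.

A unit enters such a catalogue only when light changes its firing under the test conditions. Blockade with 10 s steps can miss about two thirds of putative ipRGCs, while a drug-free spectral test can find an almost separate population. We will therefore record in plain medium first.

We will interleave ten 10 s steps each of cone-matched melanopsin-high and melanopsin-low spectra, from darkness, 80 s apart, both bright enough that transient rod saturation is expected. Passing requires greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) without an equivalent onset increase. The standard blockade test will follow.

Units passing either test will count as putative ipRGCs, with the groups reported separately. Limited evidence suggests that roughly a third of positives could be false, so we will estimate that share in melanopsin knockouts.

Because results differ between labs, our first few retinas will include 60 s blockade steps and an analysis with shuffled spectral labels. We will drop the spectral test if spectral-only units do not exceed chance, lengthen the blockade steps if that recovers most of them, and otherwise retain both tests.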